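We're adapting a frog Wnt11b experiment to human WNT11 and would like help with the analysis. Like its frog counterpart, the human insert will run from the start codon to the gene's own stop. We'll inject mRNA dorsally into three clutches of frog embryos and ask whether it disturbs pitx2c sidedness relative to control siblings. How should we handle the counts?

Modelling a construct on another species' version raises the question of whether an artificial boundary is being copied. That matters for dominant-negative Wnts: human WNT11 cut at the frog position accumulates poorly, probably through instability, and cutting 12 residues earlier strengthens it while weakening frog Wnt11b. Such reagents need a comparison of lengths before their counts mean much.

Your insert, however, reaches its natural stop. It encodes the whole ligand, so there is no truncation point to choose.

Proceed with the ordinary analysis. Score blind, tabulate left, right, bilateral and absent expression for each clutch, and compare with control siblings while accounting for clutch. Expect excess active ligand mainly to increase the bilateral category.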